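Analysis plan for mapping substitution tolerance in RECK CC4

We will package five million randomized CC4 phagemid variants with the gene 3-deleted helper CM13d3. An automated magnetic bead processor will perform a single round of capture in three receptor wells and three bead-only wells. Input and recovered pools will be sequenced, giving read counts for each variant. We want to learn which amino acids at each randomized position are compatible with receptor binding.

The analysis depends chiefly on how many particles of each variant enter a well. Superinfecting F-positive cells with CM13d3 gives CC4 library titers several logs below those of wild-type CC4. Variants would then drop out by chance and look like nonbinders, and neither automated handling nor deeper sequencing would bring them back. We will therefore produce the phage by electroporation into DH5alpha already carrying CM13d3, which restores parent-like titers.

1. We will clone the pool in helper-free TG1 and purify its plasmid DNA.
2. We will electroporate the helper-carrying DH5alpha and count transformants on dilution plates. Reactions will be pooled until we have at least 15 million, since three transformants per clone retain about 95% of an evenly distributed library.
3. Recovered cells will grow overnight at 32°C in a non-baffled flask containing 50 µg/mL ampicillin and 70 µg/mL kanamycin.
4. We will remove the cells by centrifugation and titer the library supernatant on TG1 under ampicillin selection, expecting roughly 10^10 to 10^11 colony-forming units per mL. A wild-type control's titer will not be substituted for this value.
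5. Mean copies per variant will be calculated for each well as titer × volume / library size. At 10^10 per mL, a 0.5 mL input would supply 1,000 copies.
6. Buffered, blocked supernatant will go into all six wells. We will recover captured phagemids and an input sample by infecting TG1, then purify and sequence their DNA. Sampling the packaged input keeps losses during electroporation from being scored as failures to bind.
7. For each amino acid at each position, we will calculate the log2 ratio of its recovered frequency to its input frequency. Substitutions absent from the input will be left unscored.

Substitutions that hold or increase their frequency in all three receptor wells, and score above the bead-only wells, will be reported as tolerated.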